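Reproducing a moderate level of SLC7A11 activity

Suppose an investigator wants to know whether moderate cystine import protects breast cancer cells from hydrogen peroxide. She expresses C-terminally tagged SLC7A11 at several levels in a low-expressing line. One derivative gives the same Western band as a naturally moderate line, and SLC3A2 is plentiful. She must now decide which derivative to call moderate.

Calling the equal-band derivative moderate would probably overstate its activity and assign its peroxide response to the wrong uptake level. Introduced SLC7A11 tends to accomplish less than the same quantity of endogenous protein. The likely, unproven cause is competition with other transporters for SLC3A2, even when that partner is plentiful. She should measure linear-range [14C]cystine uptake before applying peroxide, divide each line's background-corrected counts per cell by the parental value, and choose the derivative matching the natural line. Its band will probably look too strong, though the evidence is too limited to predict by how much.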